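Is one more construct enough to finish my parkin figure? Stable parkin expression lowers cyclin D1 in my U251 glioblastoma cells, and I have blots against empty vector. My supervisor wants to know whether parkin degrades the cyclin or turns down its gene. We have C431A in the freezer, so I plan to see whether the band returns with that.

You could end up calling repression degradation. Changing C431 can disable both activities, so recovery identifies neither. C431S has this problem, and you cannot assume alanine avoids it.

Put an N-terminal nuclear export signal on wild-type parkin instead. Confirm nuclear depletion, match wild-type expression to the fusion, and measure cyclin protein and mRNA alongside empty vector. If both recover with the fusion, that supports repression. If protein stays low despite normal mRNA, degradation is likely. Check half-life too, because this approach has limited validation and would miss nuclear degradation.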